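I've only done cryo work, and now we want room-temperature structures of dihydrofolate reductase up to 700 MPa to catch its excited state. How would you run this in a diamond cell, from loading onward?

I would collect a pressure series over several crystals, practising on lysozyme first. For E. coli DHFR, the folate and NADP+ complex is a well-characterized start, provided it samples your target state.

- Check diffraction in a room-temperature capillary, which also gives your ambient reference.
- Use 800 to 1000 µm culets and a steel gasket with a hole about 400 µm wide and 200 µm deep.
- Load a 100 µm crystal and a ruby in mother liquor with ligands and slightly increased precipitant. Avoid phosphate, whose pH shifts with pressure, and close quickly, because the drop dries in seconds.
- Climb in 50 MPa steps, waiting ten minutes each time. Read the ruby before and after collection at steady temperature, since one degree mimics about 20 MPa.
- Collect every 100 to 150 MPa at 25 to 35 keV. Keep below roughly 100 kGy per region, far less than at cryo, and merge differently oriented crystals because the aperture limits completeness.

Spend the first crystal finding the pressure limit with stills, as the lattice may fail before 700 MPa. If so, hold a fresh crystal overnight at roughly two-thirds of the failure pressure before climbing further, and allow beamtime for this. The wait may help the molecules switch conformation together and preserve lattice order. If diffraction still fails, try another crystal form or use the lower range.

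Expect the excited state at partial occupancy. Look for difference density that grows with pressure, comparing neighbouring points to preserve isomorphism, and finish with a decompressed dataset to distinguish pressure effects from damage.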